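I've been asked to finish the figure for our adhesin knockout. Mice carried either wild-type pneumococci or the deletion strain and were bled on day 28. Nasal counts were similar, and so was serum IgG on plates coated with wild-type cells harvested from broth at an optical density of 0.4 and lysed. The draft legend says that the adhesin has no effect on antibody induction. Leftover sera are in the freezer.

These antibodies arose against pneumococci living as biofilms in the nose. Broth cells make a different protein mixture, so our plates may have missed the very antibodies that separate the groups. Before keeping that legend, I'll check with crystal violet that our wild type forms a substantial biofilm, because otherwise I can expect little extra signal. Then I'll lyse its 24-hour biofilm and mid-log cells identically, coat each at 2 µg/mL, and rerun both groups and naive sera on both. I'll judge the knockout only with both readouts in hand.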